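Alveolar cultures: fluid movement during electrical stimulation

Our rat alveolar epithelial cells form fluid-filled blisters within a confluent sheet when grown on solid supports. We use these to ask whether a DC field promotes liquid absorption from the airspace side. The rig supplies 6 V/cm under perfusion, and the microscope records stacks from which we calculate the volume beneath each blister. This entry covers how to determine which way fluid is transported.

1. Check flat sheets for migration in the field, and stall it before interpreting volumes. A traveling sheet can collapse blisters despite inward transport, probably by disrupting their rims.
2. Find the LY294002 dose that gives near-zero velocity along the field. This PI3K inhibitor stops kidney cells around 25 µM but sends them backwards at 50 µM, so titration matters.
3. Take off silicone stencils, pretreat for one hour, and maintain the dose during perfusion, since lost drug lets movement resume.
4. Record stimulated and sham cultures with and without drug, because the inhibitor may itself alter transport.
5. Track the cells around each blister, as some patches may keep moving. Fix a common speed limit from shams without seeing volumes, and list blisters exceeding it separately.
6. Divide each stationary blister's volume by its baseline and compare with treated shams. Extra swelling indicates absorption. Shrinkage indicates secretion only once leaks are also excluded.
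7. Plot volume change against local speed. Filling should emerge as movement fades, but verify this, since the evidence comes from a single kidney line.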